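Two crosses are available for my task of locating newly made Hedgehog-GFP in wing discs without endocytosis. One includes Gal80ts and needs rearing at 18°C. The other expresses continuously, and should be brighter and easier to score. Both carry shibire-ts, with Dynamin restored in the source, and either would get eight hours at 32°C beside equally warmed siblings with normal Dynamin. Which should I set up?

Heat alone could disturb the tissue, but the warmed siblings cover that. What separates the crosses is what is already there when the clock starts. A tag carries no date, so in any preloaded sample I cannot tell recent product from leftovers that have moved.

The brighter cross would enter the block with a whole gradient in place. It would give me basal membrane accumulation, and I would be tempted to call that the destination of new Hedgehog. Yet when expression starts with the block, that accumulation is absent and the protein sits in puncta, more of them apical. Leftover protein may explain the difference, or total dose may. Either way, the continuous cross cannot answer my question.

I will take the Gal80ts cross and let one shift start both induction and the block, keeping continuous and uninduced discs as controls. Stacks will span the epithelium and lumen at 0.5 µm spacing. If induced discs show unbroken basal labelling, I will check for leaky expression at 18°C.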